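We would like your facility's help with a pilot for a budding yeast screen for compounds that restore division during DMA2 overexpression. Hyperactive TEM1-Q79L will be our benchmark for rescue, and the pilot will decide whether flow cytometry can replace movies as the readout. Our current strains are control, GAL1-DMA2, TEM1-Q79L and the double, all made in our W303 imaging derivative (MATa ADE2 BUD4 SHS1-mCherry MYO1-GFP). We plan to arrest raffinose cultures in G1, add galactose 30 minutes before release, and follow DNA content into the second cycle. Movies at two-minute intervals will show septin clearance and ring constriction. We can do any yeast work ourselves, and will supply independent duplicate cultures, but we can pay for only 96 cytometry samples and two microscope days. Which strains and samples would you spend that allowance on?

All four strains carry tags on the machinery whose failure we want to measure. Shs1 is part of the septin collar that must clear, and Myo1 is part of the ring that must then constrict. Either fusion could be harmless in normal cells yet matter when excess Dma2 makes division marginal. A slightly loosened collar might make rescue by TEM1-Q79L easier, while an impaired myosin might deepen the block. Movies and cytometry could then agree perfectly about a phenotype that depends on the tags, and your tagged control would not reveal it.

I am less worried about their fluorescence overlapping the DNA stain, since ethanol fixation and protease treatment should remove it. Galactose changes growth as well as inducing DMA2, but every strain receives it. What else do these strains share that could alter rescue? Ordinary W303 makes a truncated Bud4, and your derivative restores the full protein, which stabilizes septin rings. That helps imaging, but it changes the structure that TEM1-Q79L must help dismantle. There is a risk that your double strain will clear septins and constrict yet fail to finish dividing. Cytometry would then look like a poor assay when the trouble was an incomplete benchmark.

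I would test this ahead of the tags, which can stay constant through both pilot and screen. Make the four genotypes again with the native bud4 truncation, avoiding a deletion, which might relieve the block by itself. Run all eight strains in duplicate at release and roughly 75, 120, 150, 180 and 240 minutes, giving 96 samples. Give each microscope day to one replicate, with most fields on GAL1-DMA2 and the double under each allele. Screen by cytometry in whichever background shows a clear block, and a restored 1C peak in the double that agrees with its own movies.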